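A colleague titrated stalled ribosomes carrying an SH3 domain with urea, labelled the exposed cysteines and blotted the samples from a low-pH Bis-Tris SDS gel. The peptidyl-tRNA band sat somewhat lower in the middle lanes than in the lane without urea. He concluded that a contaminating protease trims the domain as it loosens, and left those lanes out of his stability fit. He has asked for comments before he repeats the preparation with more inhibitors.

The lower band does not establish trimming. Peptidyl-tRNA can migrate faster after incubation at intermediate urea concentrations, even in SDS, although this is documented for only one protein system. Before making new complexes, he should repeat the series without label, digest part of each incubated sample with RNase A and run the pairs together. A level row at the full-length free-chain position would show that the shift depends on the tRNA and is not evidence of cleavage or unfolding. He can then restore the omitted lanes, boxing each band where it actually runs, provided the species remain resolved.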